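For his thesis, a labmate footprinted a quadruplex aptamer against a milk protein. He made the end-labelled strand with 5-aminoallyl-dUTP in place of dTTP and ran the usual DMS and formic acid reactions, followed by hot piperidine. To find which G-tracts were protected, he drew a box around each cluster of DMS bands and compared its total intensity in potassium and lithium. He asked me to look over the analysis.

Those boxes may contain more than guanine. Although thymine leaves a gap, its aminoallyl replacement is cut in both reactions, and such a band bordering a tract can make protection look too weak. He should assign ladder bands individually to A, G and aminoallyl-dU, assign DMS bands to G and aminoallyl-dU, and redraw the boxes around guanines alone. This cleavage has been described only qualitatively and on little evidence, so no standard correction factor exists. Probing a thymine-containing copy would help confirm which bands to exclude.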